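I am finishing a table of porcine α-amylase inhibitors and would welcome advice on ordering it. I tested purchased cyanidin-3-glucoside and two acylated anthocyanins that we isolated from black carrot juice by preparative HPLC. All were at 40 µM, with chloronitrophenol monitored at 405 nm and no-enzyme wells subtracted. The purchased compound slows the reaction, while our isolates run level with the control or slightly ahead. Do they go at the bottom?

Rates running ahead of the control are the warning here. Black carrot isolates can overstate chloronitrophenol formation and so mask inhibition, despite HPLC and your subtraction. Hold the table until you have calorimetric rates. Inject enzyme once, to about 5 nM, into 1 mM substrate containing each compound at 0, 40 or 100 µM. Look for weaker initial heat flow that lasts longer but gives a similar total. Should inhibition at 40 µM appear only this way, order the table by calorimetry. Other groups' experience is mixed, so let that matched comparison decide.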